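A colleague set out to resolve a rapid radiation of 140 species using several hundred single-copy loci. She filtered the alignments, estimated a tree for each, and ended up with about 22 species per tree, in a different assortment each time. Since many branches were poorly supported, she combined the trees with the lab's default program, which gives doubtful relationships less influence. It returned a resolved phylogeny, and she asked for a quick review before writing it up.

The default, hybrid weighted ASTRAL, should not be trusted alone here. These genes lack about 84% of the species. Although it usually beats unweighted ASTRAL-III at 20–60% random missingness, it can lose at around 80%, even when gene trees are noisy. The cause is unknown, and may lie in the search algorithm. Revise the analysis as follows.

1. For each filtered gene, calculate 1 − (species present/140), and check the occupants against the taxonomy. The changing assortments suggest scattered absences. Loci confined to clades would favor support-weighted ASTRID, although that advice is only established up to roughly half missing.

2. Having confirmed the scatter, run Asteroid, unweighted ASTER and ASTRAL-III. This is the change that matters most. Asteroid is usually the most accurate of the three.

3. Supply the original gene trees. ASTRAL-III ignores supports and does not need weak branches collapsed, while adding supports can arbitrarily resolve polytomies among identical sequences.

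4. Recount after any further filtering. Above 90% missing, ASTRAL-III can fall well behind ASTER. Adding Asteroid's splits to its search largely repairs this.

5. If ASTRID serves as a quick cross-check, confirm that it imputes distances for species pairs never seen together. Read its tree cautiously, because its accuracy varies at this sparsity and it is not statistically consistent under random deletion.

6. Compare all the trees and flag conflicting clades in the manuscript.

The 80% guide rests on limited simulation evidence, and whether Asteroid and unweighted ASTER beat weighted methods has not been established directly. More genes or newer software could alter the ranking. If the choice remains doubtful, simulate genes on a plausible species tree, impose the real absences, and re-estimate trees and supports from the reduced alignments. Then compare the methods' Robinson–Foulds errors across paired replicates.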